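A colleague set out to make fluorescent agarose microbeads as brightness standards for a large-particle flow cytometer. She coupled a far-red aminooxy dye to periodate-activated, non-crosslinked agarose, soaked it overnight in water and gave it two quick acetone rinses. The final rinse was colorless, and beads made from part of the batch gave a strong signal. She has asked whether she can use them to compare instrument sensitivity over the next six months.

The batch is not yet fit to be a standard. After so mild a wash, nearly all its fluorescence could come from unbound dye. Agarose releases that dye slowly, so a rinse can be colorless while stored beads go on fading, which would look like declining instrument sensitivity.

Quick acetone rinses are not enough. She should dissolve the remaining agarose completely in DMSO, using 20 mL per 150 mg of dry polymer for about 90 minutes, and precipitate it with acetone. For that amount, she should rinse the solid with 100 mL acetone, steep it overnight in 200 mL, rinse with 50 mL water and 100 mL acetone, and dry it for two days in darkness.

Few dyes have been checked this way, so approval should depend on fluorescence recovery after photobleaching. In a recast 1.5% slab, she should bleach several 10 µm spots and track them for about 500 seconds, one for 1–2 hours, alongside her original material. The intensity eventually regained, divided by that lost on bleaching, estimates the mobile fraction. If it is indistinguishable from zero, she can make new beads. Otherwise, she should purify again.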